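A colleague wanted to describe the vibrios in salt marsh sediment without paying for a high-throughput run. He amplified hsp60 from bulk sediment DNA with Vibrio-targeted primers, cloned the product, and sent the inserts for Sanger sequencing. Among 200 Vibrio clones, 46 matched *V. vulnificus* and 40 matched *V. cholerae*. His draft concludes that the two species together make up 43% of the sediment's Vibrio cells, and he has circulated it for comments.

Pools of Vibrio hsp60 amplicons tend to contain more *V. vulnificus* and *V. cholerae* than their cell numbers warrant. These species keep a copy on each of two chromosomes, which may add to differences in primer binding. Every clone samples one molecule from that pool, so the library inherits its distortion, and picking more clones would not help.

The draft should say "43% of clones" and explain that the cell share is probably lower, perhaps about half that. This is only a guide from limited laboratory evidence, and other conditions could alter even the direction.

To support a claim about cells, he should take even and uneven mixtures of counted cells of the main species through extraction, PCR and cloning. After assigning both gene copies to their species, he can obtain efficiencies from the even mixture as clone share divided by cell share. He should then divide each sediment share by its efficiency and renormalize, trying several efficiencies for uncalibrated species. The errors left when he corrects the uneven mixtures will indicate how much uncertainty to report.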